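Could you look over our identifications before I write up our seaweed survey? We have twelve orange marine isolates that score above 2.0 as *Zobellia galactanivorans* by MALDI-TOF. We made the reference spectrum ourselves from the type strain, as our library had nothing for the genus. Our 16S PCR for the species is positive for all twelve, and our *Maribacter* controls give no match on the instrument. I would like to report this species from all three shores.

Your library contains just one *Zobellia*, so that is the only name it can give any member of the genus. A sister species may have enough peaks in common to pass, and may carry the same primer sites. *Maribacter* is too distant to test either possibility. For now, write "*Zobellia* sp." for all twelve.

First, obtain nearly full-length 16S sequences to find the nearest type strains, without treating 98% identity as a species match. Next, concatenate housekeeping genes such as *groEL*, *recA* and *gyrB*, and build a maximum-likelihood tree with bootstraps, type strains and several confirmed isolates. Claim the species for a shore only when an isolate from it sits within that cluster. For anything sitting beside it, calculate average nucleotide identity in each direction and apply the 95–96% boundary.

I am extrapolating from slight evidence in another genus, and not every laboratory finds this problem. Check it by ordering the closest *Zobellia* type strains, adding their spectra, and seeing whether scores and a spectral dendrogram tell them apart.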